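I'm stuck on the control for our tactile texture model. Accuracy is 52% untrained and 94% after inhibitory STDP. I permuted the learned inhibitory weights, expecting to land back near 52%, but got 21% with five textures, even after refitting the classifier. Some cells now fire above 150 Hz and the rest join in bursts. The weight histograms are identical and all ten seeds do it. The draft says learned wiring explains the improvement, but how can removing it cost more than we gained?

Your shuffle has most likely destabilised the network, so it removed more than the learning. Inhibitory STDP matches each cell's inhibition to its excitation. A global permutation keeps the histogram but breaks that match, so underinhibited cells run away and recruit the rest. The bursts swamp the texture signal, leaving you at chance (20%), whereas the untrained network still carried some information.

To confirm, plot each cell's rate against its change in summed inhibitory weight. The cells that lost most should be the ones firing at 150 Hz. Check also that an identity permutation returns 94%, which catches script errors.

The control you need is a never-trained random network at the trained excitation/inhibition balance, since stronger inhibition alone can improve decoding by keeping firing asynchronous. Draw weights from the initial distribution and multiply the inhibitory ones by the ratio of trained to initial mean inhibitory weight. Compare rates, spike irregularity and correlations with the trained network's, adjusting the multiplier until they agree. Accuracy near 94% means balance suffices for this task, though harder textures may need more.

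If it falls short, permute the learned weights only among each cell's existing inhibitory inputs, preserving its total. As a complement, scale the untrained weights to each cell's learned total. If both stay near 94%, the remaining gain comes from setting each cell's inhibition. If both fall despite comparable dynamics, that supports specific wiring. Should bursts persist, raise inhibition or adjust bias currents until activity resembles the trained network's. Freeze plasticity and refit the classifier throughout, across all ten seeds.

I'd hold the wiring claim for now. The draft can say that inhibitory STDP raises accuracy from 52% to 94%, but this shuffle can't tell you whether specific wiring or better balance is responsible.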